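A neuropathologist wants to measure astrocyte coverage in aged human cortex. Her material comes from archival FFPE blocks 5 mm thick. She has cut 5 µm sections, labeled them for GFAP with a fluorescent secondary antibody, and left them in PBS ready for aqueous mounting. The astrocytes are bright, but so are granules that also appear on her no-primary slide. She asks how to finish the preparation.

Measured brightness is label S plus background B. Quenching with copper sulfate after staining leaves aS + bB, where a and b are the surviving fractions, so contrast changes by a/b. In thick, solvent-cleared blocks, a falls along with b, which is why copper goes before antibodies there. She has 5 µm sections, where signal loss is usually modest and a exceeds b. She should therefore quench now, rinse, and mount as usual. Since laboratories report mixed results, she should first measure both fractions on a spare slide at fixed exposure.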